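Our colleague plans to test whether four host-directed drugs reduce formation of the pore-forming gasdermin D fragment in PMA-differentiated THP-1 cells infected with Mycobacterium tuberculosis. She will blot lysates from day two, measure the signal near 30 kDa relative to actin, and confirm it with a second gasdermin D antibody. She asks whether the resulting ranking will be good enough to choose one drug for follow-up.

The ranking needs one more lane. These infected cells give two bands at 30–32 kDa, and only the upper matches the pore-forming fragment. Two different antibodies detect both, so her confirmation cannot distinguish them. Every gel should carry lysate from differentiated THP-1 cells given 100 ng/mL LPS for 4 hours, then 20 µM nigericin for 30 minutes. She should rank the drugs on the band that co-migrates with this reference, report the other separately as unassigned, since its activity is unsettled, and state whether including it changes the winner.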